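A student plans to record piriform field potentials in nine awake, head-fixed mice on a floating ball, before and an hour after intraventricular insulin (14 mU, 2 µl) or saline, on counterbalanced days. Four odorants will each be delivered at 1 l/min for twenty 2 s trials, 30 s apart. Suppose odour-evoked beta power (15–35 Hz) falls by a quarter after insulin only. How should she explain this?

Let's begin with the signal. Piriform beta reflects synchronised synaptic currents in a loop with the olfactory bulb, and a quarter less power means about 13% less amplitude. Habituation over repeated odours could produce that, but we would see it after saline too, so the counterbalanced control dismisses it.

Could insulin be acting through hypoglycaemia? We have roughly 0.5 U/kg, enough to lower glucose if given systemically. However, much of it would need to escape the ventricles quickly, whereas efflux is gradual and circulating insulin clears within minutes. A fall large enough to impair cortex is unlikely, and a glucose reading at one hour would check it.

We should also ask where insulin acts. Ventricular delivery can reach the receptor-rich bulb and circuits governing arousal and sniffing, and a modest change there could account for the whole reduction. That would still be an insulin effect, but it limits how precisely we can locate it.

She should conclude that centrally delivered insulin dampens the odour-evoked beta response recorded in piriform cortex, most plausibly by changing synaptic drive or synchrony in the bulb–piriform network. Claims about direct piriform action, reduced pyramidal firing or poorer smell would need separate measurements.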